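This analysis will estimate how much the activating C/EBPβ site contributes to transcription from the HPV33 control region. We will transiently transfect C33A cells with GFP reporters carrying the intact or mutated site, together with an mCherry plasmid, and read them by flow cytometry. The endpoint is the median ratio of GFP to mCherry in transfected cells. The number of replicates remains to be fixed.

The measured effect of this mutation depends on the host: reporter activity falls about fourfold in HeLa but barely, if at all, in C33A, although overexpressed C/EBPβ LAP stimulates the promoter there. C33A may lack sufficient BRM and BRG1 remodelling activity, or it may be short of the activator itself. As laboratories' results vary, we will first run both reporters in both lines in three independent transfections, dividing mutant by wild type within each line. If C33A shows a drop, that drop will set our replication. If only HeLa does, we will measure there and report the effect as cell-type dependent.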